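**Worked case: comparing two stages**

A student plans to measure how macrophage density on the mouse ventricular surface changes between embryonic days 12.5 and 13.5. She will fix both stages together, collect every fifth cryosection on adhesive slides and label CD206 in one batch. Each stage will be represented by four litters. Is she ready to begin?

Her targets cling to a boundary, with nothing around them, throughout a series of baths. Changing liquids can loosen such a layer unnoticed. Cultured gut glands, for example, can detach in magnesium-free washes, probably through weakened adhesion, and so yield less hormone.

Here the detaching cells are macrophages, and both densities will be underestimated. Batch processing cannot guarantee equal losses, so the apparent developmental change could partly reflect handling.

She should abandon cryosections, which lose and displace these cells despite the slide. Instead she should embed unopened brains in agarose, cut 500 µm vibratome slices and embed each slice again before immunostaining. That second covering keeps numbers and positions near those in vivo. She can then count attached cells per area, avoiding the cut faces.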